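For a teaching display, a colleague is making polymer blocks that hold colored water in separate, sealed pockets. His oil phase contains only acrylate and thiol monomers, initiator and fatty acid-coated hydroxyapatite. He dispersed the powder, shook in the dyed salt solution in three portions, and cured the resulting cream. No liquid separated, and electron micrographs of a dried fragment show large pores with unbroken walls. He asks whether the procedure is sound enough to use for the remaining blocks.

Droplets stabilized by particles alone tend to cure into large, closed pores, so unbroken walls are just what these micrographs should show.

That becomes a difficulty when someone needs connected pores and brings in a little surfactant to open them. Mixed with the particles at the beginning, the surfactant can prevent a stable emulsion, and supplied after all the water, it may open nothing. The suggested answer there is to dilute it in monomer and add it just before the last portion of water. Experience with that answer is uneven across labs, and it needs checking against the other two timings at an equal dose.

Our colleague, however, wants sealed pockets, and his recipe contains no surfactant. He has no addition to reschedule, and windows would only let his colored water drain. His procedure is appropriate, and he should repeat it.

1. He should take powder from the same coated lot and sieve out any aggregates.
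2. He should disperse it with the initiator in the monomers, keeping the loading he has already used. A centrifugal mixer is fine for this stage.
3. He should measure the same fraction of dyed salt solution and split it into three portions.
4. He should shake in each portion in bursts of about 25 seconds until no free liquid remains. Shaking is worth keeping, since centrifugal mixing may not emulsify a particle system.
5. He should confirm that the cream is uniform, fill the molds and cure as before.
6. He should fracture a spare piece from each batch and inspect several areas for intact walls.
7. He should weigh a finished block over several days, because water can slowly diffuse through polymer even when the pores are closed.

If the blocks lose weight, an airtight display case will slow the drying. The mixing procedure can be approved as it stands.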